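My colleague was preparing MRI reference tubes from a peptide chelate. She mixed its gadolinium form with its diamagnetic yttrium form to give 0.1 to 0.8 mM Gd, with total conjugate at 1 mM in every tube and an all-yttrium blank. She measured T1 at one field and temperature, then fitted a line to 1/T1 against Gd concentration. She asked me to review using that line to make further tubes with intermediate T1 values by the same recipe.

Relaxivity depends on tumbling, so one slope works when molecular motion stays the same across a series. Diluting a peptide chelate can break up assemblies and lower r1, which would call for calculating it tube by tube over about two decades. Here, total conjugate is always 1 mM, and yttrium closely mimics gadolinium chemically. Any association is therefore essentially the same throughout. Her fit is appropriate, and she can calculate each new Gd concentration as (1/desired T1 − intercept)/slope. She should record that the calibration applies at 1 mM total conjugate.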